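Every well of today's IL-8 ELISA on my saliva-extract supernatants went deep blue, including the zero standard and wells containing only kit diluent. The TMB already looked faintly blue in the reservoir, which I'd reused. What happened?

Your TMB was almost certainly contaminated in the reused reservoir, most likely with leftover streptavidin-HRP. It should be colourless when it goes on the plate, and even a trace of enzyme will turn every well blue. Colour in the diluent-only wells means your saliva extracts aren't the explanation. This plate can't be rescued by subtracting the blank, so plan to repeat it.

Before using more sample, pour a little TMB straight from the bottle into a clean tube, put some in the old reservoir if you still have it, and leave both in the dark for 15 minutes.

- If only the reservoir portion turns blue, you have your cause. Residual bleach or metal contamination can do the same thing, and a new reservoir fixes all of these.
- If the tube is blue too, the stock is contaminated or has deteriorated in the light. Replace it, particularly if anyone has poured leftovers back.
- If both stay clear, the stock is fine, and today's TMB may simply have rinsed the residue away.

Next, run one strip with zero standards and a top standard, using a new, labelled reservoir and fresh tips for each reagent. Pour out the TMB just before use and cover the strip with a fresh sealer, since used ones can carry conjugate. After stopping, the zeros should typically read below about 0.1 to 0.2 at 450 nm.

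If they are still high with colourless TMB, look at the wash after the HRP step. Give it five washes of at least 300 microlitres with 30-second soaks, then tap firmly onto clean paper. Also check the conjugate dilution and make fresh wash buffer and diluent.

Keep the remaining supernatants at 4 °C if you can repeat tomorrow, or aliquot them at -80 °C. On the day, check the TMB against white paper before pipetting. If it's tinted, the plate can wait briefly in wash buffer while you fetch more.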